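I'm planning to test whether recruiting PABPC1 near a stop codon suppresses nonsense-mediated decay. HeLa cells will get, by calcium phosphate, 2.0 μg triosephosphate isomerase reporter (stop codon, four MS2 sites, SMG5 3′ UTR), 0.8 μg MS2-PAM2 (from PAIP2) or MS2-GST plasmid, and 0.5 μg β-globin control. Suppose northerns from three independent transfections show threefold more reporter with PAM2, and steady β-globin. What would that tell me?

The long SMG5 3′ UTR should provoke decay by keeping poly(A)-bound PABPC1 far from the terminating ribosome. PAM2 binds the MLLE domain of PABPC1, so tethering it should bring endogenous protein close again. MS2-GST controls for occupying the hairpins, and steady β-globin argues against differences in transfection or a general rise in mRNA.

I wonder first about using PAIP2, since it represses translation and untranslated messages escape this decay. However, that repression depends mainly on its separate PAM1 region, which displaces PABPC1 from poly(A). An isolated PAM2 lacks that activity, and tethering downstream of the stop codon should not obstruct scanning or elongation. A translation block strong enough to give threefold protection seems unlikely.

I also wonder whether excess untethered PAM2 could compete with eRF3 or deadenylation factors for PABPC1. Weakening the eRF3 contact should, if anything, favour decay, while broadly slower deadenylation should affect β-globin too. Neither readily explains a selective threefold increase.

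I would read the result as showing that tethered PAM2 raises reporter abundance, most likely by recruiting PABPC1 and suppressing nonsense-mediated decay, which supports the hypothesis. Steady-state northerns do not themselves establish the binding partner, the decay rate or the need for proximity. For those stronger claims, I would use a binding-defective PAM2, a half-life comparison with and without UPF1, and a reporter with distant MS2 sites, respectively.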